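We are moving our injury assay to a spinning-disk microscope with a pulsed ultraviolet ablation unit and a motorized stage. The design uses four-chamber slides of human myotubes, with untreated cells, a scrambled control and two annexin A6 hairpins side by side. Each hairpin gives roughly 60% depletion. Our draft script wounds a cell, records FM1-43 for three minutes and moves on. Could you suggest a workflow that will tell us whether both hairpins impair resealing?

Add a return visit to your script. Whichever laser makes the wound, incomplete depletion can leave around half of short traces without a clear verdict, and cells that never show obvious failure may still die.

1. Switch to chambers with gridded glass. Add the hairpins about eight hours after differentiation starts, because myoblasts short of annexin may not fuse. Verify depletion in myotubes by immunofluorescence.
2. Save a photograph, grid code and stage position for each field. Number the targets and some unwounded neighbors.
3. Adjust the pulse so that most controls survive a wound of about one square micrometer in 2 mM calcium.
4. Acquire your movies, allowing an undetermined category beside repaired and unrepaired.
5. Revisit each position one hour after its wound. Make sure the software counts an empty position as a lost cell instead of discarding it.
6. Compare chambers by missing wounded cells divided by all wounded cells, repeating on independent cultures.

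Findings vary among laboratories, so validate this on your instrument. Stain remaining cells for viability and inspect the unwounded neighbors. If dead cells remain attached or either hairpin loosens uninjured cells, attachment cannot stand in for repair.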